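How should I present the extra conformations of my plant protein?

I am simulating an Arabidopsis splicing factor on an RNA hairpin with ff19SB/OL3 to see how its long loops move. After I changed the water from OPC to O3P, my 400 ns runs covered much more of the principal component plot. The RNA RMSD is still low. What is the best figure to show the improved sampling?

**Accepted answer**

First check whether the protein is coming apart. O3P with ff19SB/OL3 can disorganize it within hundreds of nanoseconds while the RNA looks fine. Plot protein backbone RMSD alone, inspect the component loadings, and view the loops, termini and any metal sites. Unraveling also fills a plot.

Use fixed-charge water for production, adding enhanced sampling if needed. Even OPC can disrupt interfaces and intricate RNA folds over microseconds, so follow both kinds of contact throughout and compare with ff14SB/OL3 in SPC/E. Evidence is limited, which makes your own comparison important.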